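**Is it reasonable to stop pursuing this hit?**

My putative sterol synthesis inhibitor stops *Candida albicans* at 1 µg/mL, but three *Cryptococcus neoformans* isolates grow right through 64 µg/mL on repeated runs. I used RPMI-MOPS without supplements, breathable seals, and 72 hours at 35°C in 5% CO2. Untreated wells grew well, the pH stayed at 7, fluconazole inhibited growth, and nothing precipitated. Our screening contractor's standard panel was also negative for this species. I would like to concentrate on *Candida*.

Your plates were incubated in 5% CO2, and that makes this negative convincing. The usual worry with a membrane-directed compound arises when *C. neoformans* has been tested only in room air. Its membranes change at the CO2 concentration found in tissue, and some inhibitors work much better there. Your compound has already had that opportunity, and the contractor's standard panel supplies the matching answer for air.

The other details support taking the result at face value. Your seals allowed gas exchange, the buffer held, and the medium contained no added fatty acids. Healthy controls and a working comparator show that the assay could detect inhibition.

Go ahead and deprioritize *Cryptococcus*. Record the minimum inhibitory concentration as greater than 64 µg/mL for each isolate, together with the medium, temperature, duration and atmosphere, and list the contractor's result separately. You do not need another experiment to justify focusing on *Candida*. Just confine the conclusion to this molecule and these isolates, because it does not rule out other inhibitors of the pathway.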